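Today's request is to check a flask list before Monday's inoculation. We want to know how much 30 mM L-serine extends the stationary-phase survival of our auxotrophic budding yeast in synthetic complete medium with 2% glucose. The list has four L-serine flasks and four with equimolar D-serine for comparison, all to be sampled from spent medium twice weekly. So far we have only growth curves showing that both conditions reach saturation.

I must add untreated flasks. At 30 mM, I expect D-serine to extend lifespan too, though less than L-serine, so the proposed comparison would understate the benefit. Its inability to replace the nutrient doesn't make it inactive, and neither would an unchanged pH. I will compare each isomer with untreated, then with each other, using mean lifespans and confidence intervals. I will also add both at 5 mM, where only L should work and pathway tests should begin. That threshold comes from one strain and medium, so ours needs checking.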